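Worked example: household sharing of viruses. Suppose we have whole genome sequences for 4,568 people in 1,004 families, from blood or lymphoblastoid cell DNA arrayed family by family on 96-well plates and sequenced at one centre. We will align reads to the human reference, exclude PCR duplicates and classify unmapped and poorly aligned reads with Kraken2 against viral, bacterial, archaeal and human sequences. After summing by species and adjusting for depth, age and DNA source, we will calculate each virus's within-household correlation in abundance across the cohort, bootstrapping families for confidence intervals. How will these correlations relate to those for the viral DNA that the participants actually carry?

I first want to know what else relatives share. With about 4.5 people per family, the cohort fills roughly 48 plates of 21 families each, so relatives nearly always share a plate. Any viral DNA from that plate's reagents or handling will look like household sharing.

How do the amounts compare? Assuming 30× coverage, a 150 kb virus at one copy per thousand cells gives roughly 15 reads, and a 5 kb virus fewer than one. Contamination at just one part in ten million of roughly 600 million reads gives 60. Plate differences can therefore rival or swamp ordinary carriage. If plates explain 30% of the variance, I get a household correlation near 0.3 with no true sharing. Leakage between neighbouring wells could add more.

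Duplicate removal leaves distinct contaminant molecules intact, and Kraken2 cannot tell where they entered. Adjusting for depth, age and DNA source leaves plate effects largely untouched, while bootstrapping families merely puts an interval around the biased value. Inherited HHV-6, at roughly 15,000 reads, should stand well above background, although its correlation reflects inheritance.

I expect the correlations to overstate the true ones for many low-abundance viruses, with strong correlations possible for agents such as phiX that nobody carries. I would fit plate and run effects alongside family, comparing relatives with unrelated people on the same plate at similar well distances. Any remaining excess should be confirmed in fresh extractions randomised across plates with blanks.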